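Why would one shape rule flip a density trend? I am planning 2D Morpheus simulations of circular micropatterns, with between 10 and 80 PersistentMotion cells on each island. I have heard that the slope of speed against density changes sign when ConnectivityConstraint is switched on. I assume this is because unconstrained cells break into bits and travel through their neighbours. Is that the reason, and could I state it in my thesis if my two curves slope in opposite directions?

The flip is real, and you should plan for it. With PersistentMotion in 2D, crowding raises speed when the constraint is off and lowers it when the constraint is on.

Your explanation is likely, since penalties on area and perimeter do not force a cell's pixels to stay together. Opposite slopes would not prove it, however. The constraint works by rejecting moves, which might itself jam a packed island.

Simulate all your cell numbers both ways, with every other parameter identical, and make sure a lone constrained cell still travels around its island. Save frames close together, give each cell its own colour, and count how many separate patches each one occupies. If you see splitting or crossing, describe it and offer it as the probable cause. If you see neither, leave the cause open.

Let the constrained series decide what goes in the thesis. Retain any speed-up that remains there, and describe one found only on unconstrained islands as dependent on the connectivity setting.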